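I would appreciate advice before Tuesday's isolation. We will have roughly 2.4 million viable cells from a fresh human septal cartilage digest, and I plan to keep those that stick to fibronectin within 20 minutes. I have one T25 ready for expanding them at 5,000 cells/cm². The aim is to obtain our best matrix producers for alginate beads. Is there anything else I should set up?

Prepare five T75s. Septal attachment can far outstrip articular or progenitor-marker predictions, so expect about 0.55 × input, or 1.3 million cells, and allow for 70%, which needs 336 cm².

Add flasks for unattached cells and an unsorted sample. Once expanded, all three look similar in stem cell markers and growth, and attached cells have not proved better matrix producers than unsorted ones. Compare their beads, collagens and three-lineage differentiation directly, as collagen expression and unattached cells' multipotency are inconsistent. Outcomes differ among labs, so confirm yield and performance across your donors.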